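A label adds bulk to a protein, and can change its work without visibly changing its abundance. Some light-driven ion pumps, for instance, give little or no current in frog eggs when a fluorescent protein is fixed directly to one end. The label may obstruct the pump or hinder its trip to the surface.

Microbiologists meet the problem when tracking proteins that bacteria inject into host cells. A reporter at the wrong end can prevent delivery of a plentiful protein, possibly by covering a signal. Related proteins can even prefer opposite ends. In both fields, one labeled version is a poor witness for the original.

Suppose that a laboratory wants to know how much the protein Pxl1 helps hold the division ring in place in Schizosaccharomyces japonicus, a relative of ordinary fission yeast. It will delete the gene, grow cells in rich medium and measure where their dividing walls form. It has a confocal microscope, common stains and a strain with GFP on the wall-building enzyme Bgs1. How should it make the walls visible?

The glowing enzyme is tempting, but like the pump and the injected protein, it has a job in the event being watched. Its label could also push the result in an unexpected direction. In ordinary fission yeast, GFP-Bgs1 partly relieves the sliding rings and division defects of cells lacking Pxl1, and reportedly helps another ring mutant too. If that carries over, Pxl1 would look less important than it is.

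In a different species this is only a suspicion, and four strains can settle it: normal and mutant, each with and without the label. Stain all four with the wall dye Calcofluor White, and count walls more than a tenth of the cell's length from the middle. A smaller gap between mutant and normal in the labeled pair would indicate masking. Report the unlabeled pair's gap as Pxl1's contribution.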